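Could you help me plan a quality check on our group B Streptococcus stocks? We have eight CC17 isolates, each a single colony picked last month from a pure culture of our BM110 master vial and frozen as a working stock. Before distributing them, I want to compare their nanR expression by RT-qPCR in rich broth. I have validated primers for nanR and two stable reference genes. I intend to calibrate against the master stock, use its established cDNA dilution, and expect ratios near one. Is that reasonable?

Yes, your calibrator, dilution and expectation are all appropriate.

BM110 does mislead when it stands in for independently collected CC17 isolates. Some 91% of those carry SagCOH1II, a restriction-modification system that hinders transformation and elevates nanR transcription through methylation. BM110 has no such system, which explains both its convenience at the bench and a nanR level like that of a deletion mutant. Most of its close relatives therefore read higher.

Your eight, however, came directly from the BM110 vial. They inherited its complement of systems, and a pure culture offers no donor for the missing one. The parent is exactly the right comparison, and you need neither a carriage screen nor a carrier control. Proceed as follows.

1. Decide beforehand how large a difference would disqualify a stock, based on your assay's normal variation between cultures.
2. Grow the master and each working stock on three separate days in one batch of broth, harvesting at the same optical density.
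3. Extract RNA, remove genomic DNA, and make cDNA from equal inputs. Include reactions without reverse transcriptase.
4. Use your established dilution and run all three assays in duplicate. Put master cDNA and water blanks on each plate.
5. Subtract the average reference-gene Cq from the nanR Cq to obtain ΔCq. Subtract the same day's master ΔCq to obtain ΔΔCq.
6. Average ΔΔCq across days and calculate its confidence interval. With efficiencies near 100%, convert these to ratios using 2^(−ΔΔCq).
7. Release the stocks that meet your limit, and repeat any doubtful ones from fresh cultures.

If a stock misses the limit, look first at harvest density and RNA quality. If it misses again with those in order, discard it and prepare a replacement from the master. Record the passing stocks as matching BM110 for nanR under these growth conditions.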